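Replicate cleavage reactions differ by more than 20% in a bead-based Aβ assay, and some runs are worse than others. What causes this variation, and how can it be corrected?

The likeliest cause is uneven delivery of membranes or beads, since both settle and are pipetted in small volumes. Aggregation and plate effects come next, and both can make some days worse than others.

To locate the problem in one plate, pool some finished reactions and dispense the pool into eight to twelve wells, including edge and centre positions. Alongside, read the same number of separate reactions and wells of a midrange Aβ standard. If only the separate reactions scatter, the cleavage step is responsible. If the pool and standard also scatter, look at detection. A noisy pool with a tight standard suggests debris or aggregates.

- For uneven dispensing, homogenise membranes through a fine needle, use a master mix and remix every few wells. Resuspend beads just before use, reverse pipette at least 5 µL where possible, and spin the plate briefly.
- For aggregation, spin the substrate before use and read reactions promptly. If you use frozen C99, see whether bad runs used older aliquots. It can stay active at saturation yet give scatter at low substrate, probably because Aβ aggregates bridge the beads. Standards miss this, so check that real reactions dilute proportionally, and if they don't, repeat with C99 straight after purification.
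- Keep detergent identical in every reaction, typically 0.25% CHAPSO, counting whatever arrives with the enzyme and substrate, because activity is very sensitive to it.
- Edge effects or gradients suggest evaporation, temperature or timing. Seal tightly, fill outer wells with buffer, start and stop reactions in the same order, and equilibrate the plate beside the reader for 30 minutes.
- With Alpha beads, uneven light exposure bleaches the donors, so add them in dim light and keep plates covered.
- Scatter mainly at low Aβ also suggests adsorption or too little signal. Use low-binding plastic and about 0.1% BSA in the detection buffer, and make more product while staying in the linear range.

Aim for a CV below 10 to 15%, and put standards and a frozen reference sample on every plate to compare runs. If scatter persists, switch to CHAPSO-solubilised enzyme cleared at 100,000 g, which pipettes more evenly, and check a few reactions by ELISA.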